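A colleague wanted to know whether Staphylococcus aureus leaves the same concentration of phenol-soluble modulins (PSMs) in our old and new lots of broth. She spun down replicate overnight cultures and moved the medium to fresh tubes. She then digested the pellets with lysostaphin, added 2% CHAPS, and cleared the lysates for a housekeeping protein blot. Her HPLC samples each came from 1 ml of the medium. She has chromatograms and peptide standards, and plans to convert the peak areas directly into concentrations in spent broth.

Her plan is sound. Lysis is a concern when PSMs are measured in a cell extract, because a cleared lysostaphin and CHAPS lysate can yield less peptide than a wash of intact cells. Released proteins or lipids may carry peptide into the debris, although that explanation is untested. Here, the medium came off before the enzyme went in. Nothing done to the pellets afterward could affect her HPLC samples, so the ordinary workup and calculation apply.

1. Dry the 1 ml of medium, extract the residue with 1 ml of 40% acetonitrile, and centrifuge.
2. Dry 800 µl of the supernatant, dissolve it in 300 µl of water, clarify it, and inject 100 µl.
3. Use a polymeric reversed-phase column at 1 ml/min with 0.1% trifluoroacetic acid, and record absorbance at 215 nm.
4. Hold acetonitrile at 50% for about 32 minutes to separate PSMα1 from δ-toxin, then raise it to 90% over 18 minutes.
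5. Convert each peak area to a mass using the matching N-formylated standard.
6. Divide that mass by the volume of medium represented in the injection. This is the starting volume multiplied by the fraction carried forward and the fraction injected, or 1 ml × 0.8 × 1/3, which is about 0.267 ml.
7. Compare the concentrations between broth lots, taking account of the spread among replicate cultures.

She should report the values as PSM recovered per milliliter of spent medium, which is the quantity she set out to compare. The lysates can go on to the blot, and she can finish the analysis with the chromatograms she already has.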